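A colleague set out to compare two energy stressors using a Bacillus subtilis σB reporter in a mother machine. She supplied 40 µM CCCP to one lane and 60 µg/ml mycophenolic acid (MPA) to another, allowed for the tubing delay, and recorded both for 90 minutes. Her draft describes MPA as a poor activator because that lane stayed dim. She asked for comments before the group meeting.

The recording ends too soon to support that description. Equal exposure times seem fair, but these compounds work on different timescales. CCCP stops ATP production directly, and its reporter signal passes half-maximum at around 20 minutes before peaking and declining. MPA drains guanine nucleotides, which probably explains why it needs around 190 minutes to get halfway. Its signal then remains elevated. Her movie stopped long before that midpoint.

She should repeat the MPA lane for 10 hours or more, taking a frame every 10 minutes, alongside a DMSO control. She should scale the mean trace from 0 at baseline to 1 at maximum and identify a flat stretch above about 0.9. Averaging four to six frames there and subtracting each lineage's baseline gives the MPA response. CCCP should be scored at its own brief peak, and the draft should report timing and amplitude separately.

She should also compare averages with and without dying cells and crowded channels, which can create false peaks. These expected times come from one setup, so her longer movie should set the final window.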